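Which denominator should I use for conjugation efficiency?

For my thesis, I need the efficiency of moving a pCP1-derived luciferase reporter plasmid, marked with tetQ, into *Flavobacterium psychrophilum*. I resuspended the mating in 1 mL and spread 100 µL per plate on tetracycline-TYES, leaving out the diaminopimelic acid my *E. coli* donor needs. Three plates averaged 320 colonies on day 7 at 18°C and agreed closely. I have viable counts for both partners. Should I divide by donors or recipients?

Use recipients, but you don't yet have a usable numerator. This organism can give hundreds of colonies on tetracycline-TYES at 6–7 days whether or not the donor carries a plasmid. Any number of your 320, including zero, could be real. Replicate plates would share that background, and your counterselection misses it because those colonies are recipients.

Here is how to get a number you can defend.

1. Move to gentamicin, which is the most useful change. Swap only the tetQ coding region for aac(6′)-aph(2″), so that the existing signals drive it, and plate on TYES with 10 µg/mL gentamicin.
2. Set up a second mating with your donor strain minus the plasmid. Keep the cell inputs, agar lot and incubation identical.
3. Look at both each day. Transconjugants usually appear in 3–4 days, though you should allow five. Pick while the second mating has no colonies. If the two counts are alike, you cannot infer anything about transfer.
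4. Restreak a random sample with the parent for comparison, and confirm by miniprep. Skip PCR off the mating's selection plate, where donor DNA can give a positive.
5. Compute (colonies × fraction confirmed) / (fraction plated × total viable recipients). With your volumes, the fraction plated is 0.1.

You can miniprep restreaked colonies from your current plates too, but they may all be negative. With no positives among n random colonies, the 95% upper bound is roughly 3/n, so twenty negatives still allow about 15% to be real.

If you are tied to tetQ, test a range of tetracycline concentrations on the plasmid-free mating, plated just as densely and incubated just as long. A blank control plus confirmed plasmid makes tetracycline acceptable.

The case for gentamicin comes from a single strain on TYES and concerns cleaner selection only, so keep the control whichever drug you choose.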